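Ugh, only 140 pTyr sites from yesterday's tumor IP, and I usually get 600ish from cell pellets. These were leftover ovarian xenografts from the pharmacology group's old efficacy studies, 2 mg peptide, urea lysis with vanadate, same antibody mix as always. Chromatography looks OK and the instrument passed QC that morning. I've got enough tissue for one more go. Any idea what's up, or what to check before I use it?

My best bet is the tissue's history. Efficacy tumors often sit around being weighed and photographed before freezing, and pTyr changes within minutes, which vanadate at lysis can't undo. Tumors also tend to give fewer sites than cultured cells, so 600 may be out of reach at 2 mg.

Here's what I'd check, in order:

1. Ask pharmacology about time to freezing, any thaws, and which arm these came from, since a kinase inhibitor could itself explain the drop. Ask even if dosing ended well before harvest, because weeks of dasatinib can leave target phosphorylation low for one to three weeks, though other drugs may differ. Choose promptly frozen vehicle tumors if you can.
2. Look at tissue quality. Large endpoint tumors carry necrosis, blood and mouse stroma, all of which count toward your 2 mg. Check an H&E if one exists, and run a little unenriched digest to look for heavy albumin and hemoglobin. Search yesterday's data against human plus mouse too, which may recover sites for free.
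3. Rule out the prep. Check missed cleavages, confirm the peptide amount after desalting, and make sure the redissolved peptides are near pH 7.4, because residual TFA spoils antibody binding.

The quickest deciding test is a pan-pTyr blot of about 20 µg from a frozen chip lysed in hot SDS, beside yesterday's lysate if any remains and your usual cell lysate. If both tumor lanes are weak, it's the tissue. A strong chip with weak old lysate points to lysis, and two strong lanes point to digestion or the IP.

If the signal is decent, trim away necrotic tissue on dry ice, pulverize frozen, and lyse straight into urea with freshly activated vanadate. Aim for 5 mg or more of peptide if the tissue allows, and test your reagents on a cell pellet first. An Fe-NTA cleanup after the IP helps if you don't already do one. Keep the flow-through for global phosphoproteomics.

If the chip is weak, I wouldn't repeat the IP. Use the remainder for total proteomics and ask for tumors frozen immediately at their next takedown.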